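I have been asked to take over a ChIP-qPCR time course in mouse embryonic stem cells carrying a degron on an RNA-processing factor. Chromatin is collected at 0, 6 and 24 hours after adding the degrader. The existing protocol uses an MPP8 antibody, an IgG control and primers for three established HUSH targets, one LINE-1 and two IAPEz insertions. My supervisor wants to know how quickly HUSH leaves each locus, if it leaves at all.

Reading the pull-down by qPCR does not change what the antibody captures. MPP8 also binds TRIM28-occupied LTR elements without HUSH, so my IAPEz curves could stay flat or climb while the complex disappears. An IgG control would not reveal that.

I need a TASOR pull-down at every time point, preferably through an endogenous tag because the antibodies are unreliable. I will also test each amplicon for TRIM28 and add primers for sites that have MPP8 and TRIM28 but no TASOR in untreated cells.

For each subunit and locus, I will calculate log2(percent input at time t / percent input at time zero). TRIM28-positive and TRIM28-negative loci will be plotted separately, and I will not average LINE-1 with IAPEz.

The TASOR curve gives the departure time. Falling TASOR with rising MPP8 means HUSH loss plus more independent MPP8 binding, particularly if the added control sites also gain MPP8. I do not know whether this degron will separate the two signals, and only measuring both will tell me.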